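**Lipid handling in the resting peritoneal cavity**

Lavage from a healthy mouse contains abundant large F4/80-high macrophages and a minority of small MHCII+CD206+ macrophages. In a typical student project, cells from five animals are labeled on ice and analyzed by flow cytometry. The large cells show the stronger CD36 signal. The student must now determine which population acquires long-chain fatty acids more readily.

The expected answer is the small population, although both size and surface staining suggest otherwise. Antibody applied to chilled, intact cells detects only exposed receptor. MHCII-high macrophages display additional CD36 within 20 minutes at 37 °C, the span of an uptake assay. Release from internal stores is a plausible but unproven explanation.

A sounder prediction comes from metabolism. Fix and permeabilize an aliquot, and stain CPT1A for two hours at 4 °C with Fc block. This enzyme is higher in the small subset, as are Cd36 and Pparg transcripts.

To establish the ranking, suspend one million live cells in 200 µl RPMI containing 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. After 20 minutes at 37 °C, wash twice with cold BSA buffer, label for viability and identity, and acquire at once. Within each animal, MHCII+CD206+ cells should show greater uptake and membrane potential, with similar mitochondrial mass.

Uptake does not demonstrate oxidation, and this ranking needs retesting during inflammation or in other tissues.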